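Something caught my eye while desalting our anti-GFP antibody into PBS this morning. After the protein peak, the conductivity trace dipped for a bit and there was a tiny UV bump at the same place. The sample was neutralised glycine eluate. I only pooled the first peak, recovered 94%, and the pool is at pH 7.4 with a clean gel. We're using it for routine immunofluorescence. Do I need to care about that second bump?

No, that's what a successful desalting run looks like. The antibody comes out first, and the small molecules from the original sample follow. Glycine carries almost no net charge at neutral pH, so your neutralised eluate can conduct less than PBS, giving a dip as it leaves the column.

The tiny UV bump in the same place is most likely a refractive index effect as the buffer changes in the flow cell, or a trace of small UV-absorbing material from the buffers. Antibody, aggregates and Fab-sized fragments are all too large to enter the pores of a desalting resin, so they would travel in the first peak. With 94% recovery, a pH of 7.4 and a clean gel, you pooled the right material and can discard the later fractions.

Go ahead with the immunofluorescence. If this batch hasn't been titrated, try about 0.5, 2 and 5 µg/mL on GFP-positive cells, with GFP-negative cells alongside to judge background. A red or far-red secondary lets you distinguish the antibody signal from GFP's own fluorescence. Keep a working aliquot at 4 °C, with 0.02% sodium azide if it's only for fixed samples, and freeze the rest in small aliquots.

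For future runs, the dip is a handy marker for where the old buffer emerges. Stop pooling before the conductivity starts to move, and keep the sample to no more than about 25 to 30% of the column volume so the two stay separated.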